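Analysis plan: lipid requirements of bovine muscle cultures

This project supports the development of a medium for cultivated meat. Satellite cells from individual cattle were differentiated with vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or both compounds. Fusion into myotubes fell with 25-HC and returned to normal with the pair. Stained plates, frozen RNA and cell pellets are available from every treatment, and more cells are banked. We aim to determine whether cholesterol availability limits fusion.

Fusion recovered in cultures whose sterol synthesis genes have not been examined. Although cholesterol ordinarily represses SREBP-2 targets, it can restore their expression when supplied alongside 25-HC. Fusion scores alone cannot show whether we replaced a missing product or removed the inhibition. Evidence for this behaviour comes from human T cells, so it needs checking in bovine muscle.

**Primary analysis.** We will quantify LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR in all four treatments. For each gene, ΔCt will be its Ct minus that of a stable reference. Each 2^(−ΔCt) value will be divided by the same animal's vehicle value. The deciding comparison is the combination against 25-HC alone, with cholesterol alone showing the supplement's own effect.

**Decision rule.** Continued repression with normal fusion will indicate probable bypass. Recovery of both expression and fusion will be reported as cholesterol counteracting 25-HC, with fusion tracking pathway expression. That outcome will leave cholesterol supply, renewed synthesis and neutralisation of 25-HC unresolved, and will exclude no intermediate.

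**Independent inhibition.** Banked cells will receive an atorvastatin series centred initially on 5 µM, with or without 250 µM mevalonate, and viability will be monitored. A defect reversed by mevalonate will support a requirement for pathway activity. Failure of mevalonate to reverse 25-HC would not contradict this, because 25-HC also represses later enzymes.

**Side branches.** We will test whether prenyltransferase inhibitors reproduce any statin effect, and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol relieves it.

**Cholesterol content.** Any claim of depletion will require direct measurement in cells treated with 25-HC or statin. An unchanged total will not exclude changes in individual membrane pools.

**Limits.** Regulators that recover alongside fusion will count only as candidate mediators. Dependence on flux will remain a hypothesis, since measuring synthesis rates requires isotope tracing. External lipid supply may also contribute. We will repeat the primary analysis if the cholesterol formulation or differentiation period changes.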